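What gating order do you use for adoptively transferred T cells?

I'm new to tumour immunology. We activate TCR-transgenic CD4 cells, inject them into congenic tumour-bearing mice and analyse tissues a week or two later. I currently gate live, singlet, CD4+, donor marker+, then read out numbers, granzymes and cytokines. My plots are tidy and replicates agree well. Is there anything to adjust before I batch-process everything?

**Best answer:** Swap your last two gates, and keep everything in the donor gate. A substantial share of activated donors in tumour tissue can be CD4-negative by one week. They tend to be the stronger killers, with more granzyme and less IFN-γ/TNF-α co-production. Your hierarchy would lower the count and apparent cytotoxicity while raising the polyfunctional percentage. Replicates can agree because they all share the omission, and stretching the gate to CD4-dim still leaves out true negatives.

Set the congenic threshold on tumour-bearing animals that got no cells. Take your headline numbers from all live singlets above it, then show CD4-positive and CD4-negative results alongside. Get their proportions from unstimulated wells, as restimulation itself can pull CD4 down. Make sure the negatives are TCRβ-positive, free of other lineage markers and peptide-responsive.

Old files can usually be regated. If you enriched for CD4 before acquisition, label those results as covering CD4-positive donors only.

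This has limited support across models, so inspect each tissue and time point. Wherever negatives are rare, little will change.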